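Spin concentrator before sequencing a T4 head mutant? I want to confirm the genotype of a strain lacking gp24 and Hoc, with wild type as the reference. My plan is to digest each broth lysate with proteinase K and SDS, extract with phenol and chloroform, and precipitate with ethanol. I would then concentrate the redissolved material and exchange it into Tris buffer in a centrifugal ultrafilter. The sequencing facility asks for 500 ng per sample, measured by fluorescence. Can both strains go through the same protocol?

Yes, treat them identically.

There is a handling problem with this genotype, but it concerns whole, infectious particles. When T4 lysates are concentrated and moved into phosphate-buffered saline through hollow fibers, strains with neither gp24 nor Hoc lose more plaque-forming activity than the other variants tested. Someone making a live stock that way should first work out total infectious phage, meaning titer times volume, before and after a small run, with wild type alongside.

Your order of operations takes you out of that situation. Proteinase K, SDS and phenol dismantle and remove the heads at the very start, straight from the lysate. By the time anything touches the ultrafilter, it is purified DNA. No capsid remains to be sensitive to either the membrane or the buffer, and you have no infectivity to preserve. Plaque assays around that step would tell you nothing.

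Extract both samples, exchange them into Tris, take the fluorescence readings the facility requests, and send off 500 ng of each.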